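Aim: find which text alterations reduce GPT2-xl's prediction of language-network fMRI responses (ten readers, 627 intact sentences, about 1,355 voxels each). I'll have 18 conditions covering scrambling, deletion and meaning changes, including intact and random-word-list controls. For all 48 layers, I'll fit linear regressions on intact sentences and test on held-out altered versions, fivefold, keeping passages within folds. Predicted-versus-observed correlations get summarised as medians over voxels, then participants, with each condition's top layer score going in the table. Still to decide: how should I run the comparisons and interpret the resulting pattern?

I'll keep the top-layer scores and compare each altered condition with intact within participants, using paired tests on the ten readers' voxel medians and Holm correction across the 17 contrasts. I'll report the differences with confidence intervals and make a second set of comparisons against random word lists. A clear drop means the alteration removes information that the intact-trained mapping uses. A score near intact means that information largely survives, and one near the word-list control means little survives.

Pairing removes differences in overall signal quality between readers, who are the right unit because voxels are not independent. Keeping passages within folds stops shared passage context from leaking into the test scores.

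Could taking the best of 48 layers create the pattern? With 627 sentences, a single voxel's correlation has a sampling error of roughly 0.04, and pooling voxels and readers reduces that. Neighbouring layers are also highly correlated, so there are effectively only a few independent chances at a lucky high. The likely gain is roughly 0.01, and every condition gets the same opportunity, including both controls, so much of it cancels in the differences. That could swap near-ties but would not create or erase a substantial drop. Different winning layers are acceptable too, since the question is how much predictivity survives anywhere in the model.

The table can be read as planned, with the alterations that cause large, consistent drops identifying what the prediction depends on.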